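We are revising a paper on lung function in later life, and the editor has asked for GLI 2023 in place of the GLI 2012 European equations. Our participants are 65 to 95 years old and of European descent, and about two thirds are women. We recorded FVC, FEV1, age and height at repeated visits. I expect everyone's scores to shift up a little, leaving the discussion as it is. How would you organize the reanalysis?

Calculate both predictions for every visit, and find where they cross before keeping any of your discussion. At average height, GLI 2023 predicts a larger FVC than every 2012 group beyond roughly 78 in women and 91 in men. Participants past those ages will lose percent predicted.

This is possible because the pooled model was fitted anew. Each ancestry group received a single weight per sex, which did not balance the groups at each age. Europeans, with the largest predicted volumes, dominate the oldest weighted data, and the curve seems to treat their rising share as slower aging.

First, plot the two predictions against age for each sex across your heights. Taller people cross earlier. Do the same for FEV1, where the effect is weaker.

Second, multiply each old percent predicted by the old prediction divided by the new one. Tabulate the changes by sex and age. With so many older women, your overall mean could fall.

Third, calculate relative annual decline as 100 × [P(age) − P(age + 1)] / P(age), where P is predicted volume. All 2012 groups should give the same answer, which checks your code. Across your ages, expect the GLI 2023 FVC decline to be about a third smaller in women and a quarter smaller in men. Someone tracking the old curve will therefore slide downward in the new z score.

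Fourth, repeat everything with GLI 2012 Other, which requires no ancestry assignment and retains the old trajectory. Keep GLI 2023, as respiratory societies recommend, and present both wherever conclusions differ.

Finally, if you can obtain the reference sample counts, divide each group's weight × count by the sum of those products within each age band. Shares that trend with age warn of confounding.

State that the weighting explanation is unconfirmed and that these comparisons lack validation against clinical outcomes. Both references have few very old subjects, so either could describe healthy aging better.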